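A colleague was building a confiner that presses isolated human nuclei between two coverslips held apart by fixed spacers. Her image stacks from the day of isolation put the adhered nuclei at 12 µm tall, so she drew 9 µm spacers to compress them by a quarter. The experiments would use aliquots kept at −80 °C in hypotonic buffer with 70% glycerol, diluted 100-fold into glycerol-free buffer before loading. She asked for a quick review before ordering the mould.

The arithmetic is right, but the height belongs to fresh nuclei. Those stored this way can stay about a third shorter and a quarter narrower, even after the glycerol is diluted away. For planning, multiply fresh height by 0.67 and fresh width by 0.74. Her nuclei may therefore stand only 8 µm tall, and a lid at 9 µm would miss many of them. Compressing them by a quarter would take spacers of about 6 µm.

These factors rest on thin evidence, so she should check them before ordering. She can split one preparation, store half as usual, and measure at least 20 fresh and 20 thawed nuclei on the confiner's glass in the working buffer. Height should come from calibrated stacks, since adhered nuclei flatten and their width cannot stand in for it. She should measure again at her usual delay after thawing, because slow recovery has not been ruled out.

The spacers should then be chosen from the spread of thawed heights, which may call for more than one gap.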